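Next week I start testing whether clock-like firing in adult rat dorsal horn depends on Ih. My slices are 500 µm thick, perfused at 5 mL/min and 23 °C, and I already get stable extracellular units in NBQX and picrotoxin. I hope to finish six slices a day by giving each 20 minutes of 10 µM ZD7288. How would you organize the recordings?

Book fewer slices and give each 90 minutes of ZD7288, counting spikes in the closing five minutes against the rate just before addition. Even with fast perfusion, almost complete Ih block can take 70–90 minutes in tissue this thick and cool. Stopping at 20 would risk making Ih-dependent cells look unaffected.

Few recordings underpin that estimate, so spend your first day voltage-clamping equally deep neurons under your usual flow and temperature. Adopt the exposure at which Ih settles near zero. A steady spike rate cannot tell you that block is finished.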